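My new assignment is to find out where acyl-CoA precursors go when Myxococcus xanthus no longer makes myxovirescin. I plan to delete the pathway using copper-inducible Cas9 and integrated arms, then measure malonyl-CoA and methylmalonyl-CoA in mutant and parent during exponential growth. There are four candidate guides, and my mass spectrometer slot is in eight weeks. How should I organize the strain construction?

The default would be to hold copper low enough for growth and bin every guide that yields nothing, but that could send me back to cloning needlessly. At this very cluster, a short pulse far beyond the growth limit gets deletions out of some guides that fail after 48 hours at 25 µM. More Cas9 with less sustained damage is the likely explanation. With so few guides and mutants behind the finding, I won't count on it saving all of mine.

I'll start with mild induction and hope for a good guide, meaning around 10% deletions. Before rejecting any, I'll grow its strain copper-free, apply 200 µM for one generation, about 4 hours, and plate without copper. How many cells that costs is an open question, so I'll spread several dilutions on extra plates.

At a rescued frequency of roughly 1–2%, one strip of PCR tubes won't do. I'm ordering reagents for 300 colonies per guide.

Sparse survival will mean retrying with a shorter pulse. Confirmed deletions go to metabolite measurements, and guides with abundant survivors but no deletions get replaced.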